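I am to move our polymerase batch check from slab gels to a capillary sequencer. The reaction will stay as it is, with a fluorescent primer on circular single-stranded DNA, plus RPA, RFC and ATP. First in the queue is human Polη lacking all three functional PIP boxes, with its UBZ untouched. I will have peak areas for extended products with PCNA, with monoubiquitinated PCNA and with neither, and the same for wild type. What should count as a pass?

My instinct is to require unchanged peaks with PCNA, but that would fail good enzyme. This mutant extends less with either clamp than without one, and its UBZ gives no net stimulation unless a PIP box remains. The detector doesn't alter that chemistry.

I'll compare each enzyme with its own no-clamp trace, which must be strong enough to reveal a loss. Wild type has to rise, or I troubleshoot the assay first. If it does, and the mutant's basal activity matches our reference, I'll pass a batch that drops with both clamps.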